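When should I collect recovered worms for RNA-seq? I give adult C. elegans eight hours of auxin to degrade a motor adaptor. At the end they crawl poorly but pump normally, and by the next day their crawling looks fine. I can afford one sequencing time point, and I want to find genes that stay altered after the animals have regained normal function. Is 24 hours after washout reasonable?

Best answer: Recheck pumping and protein before you book the run. Behaviours can lag protein loss by different amounts, and a degraded protein can remain scarce for days without auxin. Your worms may have had roughly 30 hours of depletion by harvest. Pumping could be failing just as crawling returns, so your supposedly lasting expression changes might reflect current underfeeding.

Keep adults on auxin for a range of times from 1 to 24 hours, staggering the starts so that all are scored at one age. Note when each behaviour declines. If pumping takes more than eight hours to drop, its normal rate at washout was to be expected.

Next, run your usual pulse and score both behaviours and adaptor abundance at 0, 24 and 48 hours off auxin, against controls of matching age. Harvest only when both behaviours are normal and stay so, and report any remaining protein deficit. If no time qualifies, try the shortest pulse that still slows crawling. Published timings for another target cannot settle this for yours.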